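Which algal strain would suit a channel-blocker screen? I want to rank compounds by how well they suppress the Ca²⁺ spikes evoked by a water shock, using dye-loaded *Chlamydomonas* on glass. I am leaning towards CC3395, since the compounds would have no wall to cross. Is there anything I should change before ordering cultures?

Order walled CC1021 or CC125 instead. CC3395, like cw15, lacks detectable water-shock spikes even without a drug, leaving you nothing to inhibit. In the walled strains, expect around half or more of untreated cells to respond.

Deliver the shock with 50 µM CaCl₂ in deionized water, and follow the smoothed, baseline-corrected Oregon Green/Texas Red ratio. Keep signal-to-noise at 10 or higher so that you can count increases above 3% persisting beyond a single frame. Then rank your compounds by the fraction of walled cells responding, relative to vehicle controls.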